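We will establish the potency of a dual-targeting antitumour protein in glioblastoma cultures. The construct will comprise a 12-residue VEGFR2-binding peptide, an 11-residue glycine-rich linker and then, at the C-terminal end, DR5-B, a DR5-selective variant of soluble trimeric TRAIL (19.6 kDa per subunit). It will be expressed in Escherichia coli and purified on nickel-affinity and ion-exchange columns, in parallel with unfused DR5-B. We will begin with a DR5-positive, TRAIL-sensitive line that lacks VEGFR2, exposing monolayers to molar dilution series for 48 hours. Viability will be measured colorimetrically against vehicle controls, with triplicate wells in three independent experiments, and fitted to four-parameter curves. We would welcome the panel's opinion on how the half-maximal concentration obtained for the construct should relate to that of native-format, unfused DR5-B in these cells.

Comparing molar potencies in this way works for soluble TRAIL preparations that are properly folded trimers, have accessible receptor sites and act through the same receptor. Your construct seems likely to meet those conditions.

The addition could in principle obstruct DR5 binding, but it would have to reach the grooves between subunits or disturb their assembly. You are attaching just 23 residues, including a flexible linker, to the N-terminus, which lies away from the main receptor contacts and generally tolerates tags and much larger partners. A substantial loss of affinity is unlikely.

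A difference in oligomeric state could matter more, because aggregated TRAIL can cluster DR5 more effectively, while zinc-depleted material loses activity. However, nothing you describe suggests that this short extension drives assembly, and parallel purification should give similar material. Size-exclusion chromatography would be the first check if the curves separated unexpectedly.

With no VEGFR2 on these cells, the peptide has no intended target through which to anchor the ligand or alter signalling, so killing should depend on the DR5-B portion alone.

I would expect essentially the same molar half-maximal concentration for both proteins, with similar maximal killing and a ratio near one, within roughly twofold assay variation. Use each protein's own mass, about 22 versus 19.6 kDa per subunit, and express both consistently as monomer or trimer. Matching curves would show that the fusion preserves DR5 activity, while any benefit from dual targeting needs testing in VEGFR2-positive cells.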